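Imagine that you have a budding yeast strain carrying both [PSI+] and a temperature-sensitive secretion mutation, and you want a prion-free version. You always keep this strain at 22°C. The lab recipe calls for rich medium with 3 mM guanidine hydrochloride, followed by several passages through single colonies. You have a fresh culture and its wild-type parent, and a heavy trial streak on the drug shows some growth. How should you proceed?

First, find a dose that works at 22°C. That recipe is nearly harmless at 30°C, but in the cold it can slow or prevent colony formation even in wild type. Your streak offers little reassurance, because diluted cells suffer more, and you need single colonies.

Pour plates with 0, 0.5, 1, 2 and 3 mM guanidine. Spot serial dilutions of both strains and incubate at 22°C. Put wild type on the same batch at 30°C, where normal growth argues against bad plates. Record colony sizes at matched times, then keep incubating to separate delay from failure. Take the highest dose that reliably gives isolated colonies.

Now check that it cures. Passage through single colonies, and score prion loss on drug-free medium against an untreated control. Days without division don't count. The evidence here is qualitative and comes from a few strains, so I can't promise that any dose will do both jobs. If none does, transiently express dominant-negative Hsp104.

And if the cells struggle, please don't conclude that they need Hsp104. Guanidine has other effects, so that claim requires deleting the gene and seeing the same defect without drug.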